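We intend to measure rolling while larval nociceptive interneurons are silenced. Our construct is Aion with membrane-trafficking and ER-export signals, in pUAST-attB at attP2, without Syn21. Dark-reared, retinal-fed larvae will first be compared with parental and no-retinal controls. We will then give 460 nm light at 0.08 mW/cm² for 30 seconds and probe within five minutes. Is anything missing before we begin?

Whenever a protein has been engineered for better delivery, I check how much will be made, since a surplus can upset normal function before activation. This Aion needs less expression than its parent, and from 20×UAS it impairs baseline nociception, for reasons still unknown. That would leave you less rolling to suppress.

The trouble depends on strong expression, though, and pUAST-attB is a 5×UAS vector. At attP2 it is the recommended starting point and provides enough opsin to inhibit larval nociceptive interneurons. There is no reason to weaken it further or build another line. Set up the crosses, run your controls in the order planned, and use the light dose as written, expecting rolling to be clearly reduced rather than abolished.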